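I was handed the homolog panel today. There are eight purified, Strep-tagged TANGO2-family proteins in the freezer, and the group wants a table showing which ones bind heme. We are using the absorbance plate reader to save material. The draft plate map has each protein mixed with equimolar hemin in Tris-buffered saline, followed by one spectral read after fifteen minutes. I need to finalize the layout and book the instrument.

I should run every protein with and without 5 mM fresh DTT and book six hours. Ferric hemin can take over four hours to give these proteins a Soret peak, and DTT can speed and strengthen it, so the draft could mislabel real binders. I will keep the plate sealed and dark at 20 °C, reading at zero, 30 minutes, and hourly. After subtracting matching, buffer-corrected hemin-only and protein-only wells, I will track 412 nm. The delay is documented mainly for one bacterial protein, so each homolog needs its own curve.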